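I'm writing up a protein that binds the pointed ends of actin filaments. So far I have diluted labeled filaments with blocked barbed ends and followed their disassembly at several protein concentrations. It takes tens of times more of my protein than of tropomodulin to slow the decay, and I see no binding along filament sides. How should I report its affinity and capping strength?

Hold off on quoting an affinity until you have measured growth. A capper can stop subunits arriving at around a hundredth of the concentration that slows their departure. That pattern rests on one protein family in vitro, so test yours.

Add 2 µM pyrene-labeled monomers to barbed-end-capped seeds, titrating each protein from a few nanomolar through micromolar. Fit control-normalized initial slopes against concentration c with 1 − A·c/(K + c), where A is maximal inhibition. Report K as an apparent dissociation constant, and list your disassembly midpoint separately as a half-maximal inhibitory concentration.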